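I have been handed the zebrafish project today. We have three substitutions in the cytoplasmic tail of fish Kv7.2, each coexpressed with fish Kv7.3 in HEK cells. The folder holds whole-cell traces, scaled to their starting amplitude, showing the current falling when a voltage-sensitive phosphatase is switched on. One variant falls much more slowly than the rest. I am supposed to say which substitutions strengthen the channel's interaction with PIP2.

These traces arise as the enzyme removes membrane PIP2 and channels give up theirs. Their speed therefore depends on how fast lipid exchanges as well as how much the channel needs. My slow variant could exchange sluggishly while needing more PIP2, and a muscarinic experiment could fool me the same way.

What I need most is the amplitude that scaling erased. I will record pA/pF at a saturating voltage with and without PIP5K to raise PIP2, keeping channel DNA and subunit ratios fixed. Then I will divide the mean with kinase by the mean without, and bootstrap each ratio's difference from the wild-type fish heteromer.

If the slow variant reaches the surface normally, starts low and is fully rescued, I will call its apparent affinity lower. Healthy current with little gain would support higher affinity. Partial rescue stays unclassified. Decay and recovery half-times get their own columns.

The precedent is narrow and may not extend to fish, so I will check key rankings with diC8-PIP2 on excised patches. For now, I can only write "less sensitive to depletion."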